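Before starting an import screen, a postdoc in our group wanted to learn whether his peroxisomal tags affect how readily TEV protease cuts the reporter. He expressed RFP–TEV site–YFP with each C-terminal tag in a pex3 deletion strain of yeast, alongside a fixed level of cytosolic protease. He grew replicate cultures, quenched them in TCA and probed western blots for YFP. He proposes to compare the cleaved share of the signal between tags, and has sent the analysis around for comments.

His analysis is sound. Band ratios mislead when they are used to measure peroxisomal import, because protease can probably travel in with the reporter and cut it there. Cells lacking Pex3 have no functional peroxisomes, however, so the reporter stays in the cytosol and the blot measures the cleavage he cares about.

He should divide cleaved signal by cleaved plus intact signal, using linear exposures and a protease level that leaves both bands visible. With comparable reporter expression, similar fractions across replicates would indicate that the tags have little effect on cutting.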